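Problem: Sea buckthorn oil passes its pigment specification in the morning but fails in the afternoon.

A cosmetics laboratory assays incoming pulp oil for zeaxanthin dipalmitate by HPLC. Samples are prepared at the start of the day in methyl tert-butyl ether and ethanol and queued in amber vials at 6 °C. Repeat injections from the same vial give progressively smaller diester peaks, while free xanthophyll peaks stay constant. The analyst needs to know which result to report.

Run the autosampler at 20 °C, use 0.1–0.2% butylated hydroxytoluene to limit oxidation, and report results from fresh preparations. Cold can drive this ester out of solution despite the ether, potentially halving its peak within a shift. Further cooling or light protection will not help. Crystallization is probable but unproven, so check by warming an affected vial to room temperature, mixing, and looking for recovery on reinjection. Before releasing results, inject the strongest preparation hourly for a full shift at the new setting and confirm that its area shows no trend.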